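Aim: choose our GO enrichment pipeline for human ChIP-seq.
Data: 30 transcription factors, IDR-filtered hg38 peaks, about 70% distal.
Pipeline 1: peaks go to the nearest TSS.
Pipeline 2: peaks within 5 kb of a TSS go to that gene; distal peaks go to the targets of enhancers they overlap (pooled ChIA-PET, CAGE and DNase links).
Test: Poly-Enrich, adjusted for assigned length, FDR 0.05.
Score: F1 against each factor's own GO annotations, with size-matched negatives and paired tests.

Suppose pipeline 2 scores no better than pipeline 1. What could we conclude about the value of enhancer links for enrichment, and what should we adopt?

With about 70% of peaks distal, the comparison depends heavily on what happens to them. Pipeline 1 gives every one a gene. Pipeline 2 gives one a gene only if it overlaps a linked enhancer, and as written it discards the rest. The pipelines therefore differ both in where peaks are sent and in how many are used.

Could F1 respond to that second difference? Poly-Enrich works from peak counts per gene, so discarding informative peaks can reduce power and recall. Discarding irrelevant ones could instead improve precision. The retained fraction is unstated, and probably varies with how well the pooled catalogue covers each cell type. A tie could mean that links add nothing, or that better assignments were cancelled by lost signal.

Does the length adjustment deal with this? It corrects for genes with more assigned sequence collecting more peaks, but cannot restore discarded ones. Size-matched negatives address term size, and pairing removes baseline differences between factors. Neither separates coverage from assignment.

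The factors' own GO annotations are an incomplete answer key, which could blunt a real advantage. Both pipelines face the same key, however, so I would keep it and limit the conclusion to this benchmark.

What would isolate the links? A third pipeline could follow pipeline 2 but send every otherwise unassigned peak to its nearest TSS. It would use exactly the same peaks as pipeline 1, differing only where the links supply targets, and it needs no new data.

A tie between the original two would not show that enhancer links lack value, so run this fallback version before choosing. If it beats pipeline 1 in the paired comparison, adopt it, since the links help once coverage is equal. If it does not, adopt nearest TSS for its simplicity, concluding only that these pooled links gave no detectable gain for these 30 factors.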